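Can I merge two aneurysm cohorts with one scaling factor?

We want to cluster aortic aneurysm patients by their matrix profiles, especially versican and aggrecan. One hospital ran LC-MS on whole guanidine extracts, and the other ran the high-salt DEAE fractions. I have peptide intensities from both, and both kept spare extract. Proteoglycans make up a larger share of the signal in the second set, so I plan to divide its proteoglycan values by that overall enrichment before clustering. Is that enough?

Your clusters could separate the hospitals and present the second cohort as a low-versican, low-aggrecan subtype. High-salt fractions select for glycosaminoglycan chains. In aneurysmal aorta, much of the N-terminal G1 of these proteins has been cut free and elutes earlier. Expect G1 to be weaker already than in whole extract, so dividing it by an overall enrichment of around three worsens the error.

A factor for each protein will not fix this either. C-terminal G3 tends to rise while G1 falls, so an apparently unchanged total can conceal both. Cleavage can also vary between patients.

Have the second hospital's spare extracts run unfractionated, with the same deglycosylation, digestion and peptide load as the first. Cluster on the extract data, with G1 and G3 as separate features and the usual batch checks. Keep the DEAE data as a separate description of chain-bearing forms.

The evidence for these shifts is limited, particularly for G3. You can check yours by summing the paired runs in 50-residue bins and plotting log2(fraction/extract) along each protein.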